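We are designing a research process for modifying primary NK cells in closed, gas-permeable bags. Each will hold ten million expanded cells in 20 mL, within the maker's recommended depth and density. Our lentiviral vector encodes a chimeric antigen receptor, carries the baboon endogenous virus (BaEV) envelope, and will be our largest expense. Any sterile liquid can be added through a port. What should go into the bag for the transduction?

Oxygen supply is usually the first concern on moving to bags, but you are inside the specified fill and density.

I would concentrate on the fact that costly particles must engage cells across a volume of liquid whose properties you are free to set. Copying the growth recipe fixes those properties by accident. If they are poor for attachment and entry, the waste recurs in every batch and grows with its size.

Ordinary medium would put your bag at about 0.8 centipoise (cP). In small cultures that is well below the best viscosity for this vector and cell type, so you could end up budgeting for much more vector than necessary.

In plates, methylcellulose at 3 cP raises transduction about fivefold for a receptor like yours, and up to eightfold for reporters, without detectable toxicity. It outperforms commercial enhancers and gains nothing from their addition. Prolonged receptor contact may be responsible. Closed systems remain untested, so treat this as a candidate to check in your own bags.

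Calibrate a sterile 3% stock of roughly 56 kDa methylcellulose at 37°C, because viscosity varies with grade and is not proportional to concentration. Using matched donor cells, compare an unthickened bag with bags at 2, 3 and 5 cP, counting every addition towards the 20 mL. Going much thicker is unlikely to help. Include 100 U/mL IL-2 and a nonsaturating vector dose, mix evenly, and wash after 24 hours. Around day nine, count viable receptor-positive cells and test target killing. Adopt the viscosity that gives the most functional cells per unit of vector.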